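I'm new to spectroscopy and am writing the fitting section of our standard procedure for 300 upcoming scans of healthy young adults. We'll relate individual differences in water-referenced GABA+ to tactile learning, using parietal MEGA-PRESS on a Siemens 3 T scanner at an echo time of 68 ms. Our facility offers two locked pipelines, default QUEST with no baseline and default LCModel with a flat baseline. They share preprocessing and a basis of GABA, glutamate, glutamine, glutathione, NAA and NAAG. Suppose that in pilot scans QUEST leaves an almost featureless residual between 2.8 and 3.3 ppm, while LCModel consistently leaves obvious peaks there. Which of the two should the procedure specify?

A residual tells you how closely the sum of the fitted components matches the spectrum. Your study needs something different, namely that the amplitude assigned to GABA tracks real differences between people. The sum can match beautifully while signal is assigned to the wrong component.

At 68 ms, this region contains GABA, co-edited macromolecules near 3.0 ppm, and usually further signal near 3.2 ppm from other co-edited compounds or imperfect choline subtraction. Your basis has no dedicated component for those extras, and neither pipeline has a flexible baseline to take them up. A fit that keeps its six metabolites in realistic shapes should therefore leave peaks behind.

How could QUEST leave almost nothing? Shared preprocessing and a shared basis rule out cleaner data or better chemical information. It can, however, adjust the width and position of individual components, while LCModel ties them more closely to a common lineshape. The likely explanation is that QUEST broadens or shifts components to cover the missing signals. Absorbing the 3.0 ppm macromolecules into GABA is acceptable, because that is what the plus means. Absorbing the neighbouring signal as well risks making GABA+ vary with subtraction quality and unrelated compounds.

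LCModel's misfit also has a cost, since some GABA+ may go uncounted. But a consistent residual suggests a fairly consistent bias, which matters little to a correlation. Variable contamination would weaken or distort that correlation even with 300 people. Water referencing cannot repair it, and does not favour either fitter.

Specify default LCModel with the flat baseline, and state in the procedure that reproducible residual peaks between 2.8 and 3.3 ppm are expected with this basis. I am moderately confident in this choice, because QUEST's misassignment is a risk inferred from the model rather than a demonstrated error.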